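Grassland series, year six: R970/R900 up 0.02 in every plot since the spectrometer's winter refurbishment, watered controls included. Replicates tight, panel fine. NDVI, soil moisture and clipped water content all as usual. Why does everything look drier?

The shift almost certainly comes from the refurbishment, since the controls moved too and clipped water content didn't. The panel cancels changes in gain, but not additive signal or wavelength errors, and tight replicates only show precision.

My first suspect is new mirrors or a different grating, which can change light capture at 970 nm and offset the index. A silicon detector has little signal there, so stray light or residual dark signal probably matters while NDVI barely notices. The service may even have removed an old error. Next come altered dark or linearity correction and a changed wavelength calibration or bandwidth.

I'll check the service report for replaced optics and compare old and new raw panel spectra. If the 760 nm oxygen notch has moved or broadened, I need a wavelength check with an argon lamp, then recalibration or smoothing to a common resolution. Then I'll scan one patch at several integration times, warmed up and with fresh darks. A changing ratio points to dark or linearity settings. If it changes when I scan both panel and grass through an 850 nm long-pass filter, that implicates stray light.

To join the years, I'll scan about 20 plots, wet to dry, simultaneously with an unserviced unit that has my old configuration, ideally one previously compared with mine. I'll correct by the mean difference, or by Deming regression if it varies with wetness, and verify on other plots. Failing that, I'll report differences from the watered controls and flag the break, since simply subtracting 0.02 assumes year six was average.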